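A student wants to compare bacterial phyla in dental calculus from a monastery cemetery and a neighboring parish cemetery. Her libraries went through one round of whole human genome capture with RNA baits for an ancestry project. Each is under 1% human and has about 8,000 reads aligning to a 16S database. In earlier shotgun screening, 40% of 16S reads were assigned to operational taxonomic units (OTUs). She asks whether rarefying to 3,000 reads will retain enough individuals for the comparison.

**How many assigned reads should she expect?**

She should expect about 1,600 per library. The obvious calculation gives 3,200, but capture can roughly halve assignment even when human content stays low and the 16S proportion holds steady. Multiply the captured 16S count by the shotgun assignment rate and by r, the ratio of captured to shotgun assignment rates. Starting with r = 0.5 gives 8,000 × 0.4 × 0.5.

**Can she still compare the cemeteries?**

She probably can, because the reads that remain assigned tend to give similar phylum proportions. However, a threshold of 3,000 could exclude nearly everyone. She should run OTU picking and choose the depth from the assigned counts. If she needs 3,000, she should budget about twice the sequencing, first checking that duplication is low enough for this to help.

**What should she verify?**

The factor of 0.5 rests on limited evidence. She should process several screening datasets and their captured counterparts identically, calculate her own r, and compare paired profiles at equal depth. Finer ranks and diversity measures need separate validation.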